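A red distractor keeps appearing at one spot in a display of green shapes, and viewers learn to ignore that spot. The time they save is their learning score. But easily distracted people have more time to save, so they can look like better learners. Any score fed by a second trait flatters whatever has plenty of that trait.

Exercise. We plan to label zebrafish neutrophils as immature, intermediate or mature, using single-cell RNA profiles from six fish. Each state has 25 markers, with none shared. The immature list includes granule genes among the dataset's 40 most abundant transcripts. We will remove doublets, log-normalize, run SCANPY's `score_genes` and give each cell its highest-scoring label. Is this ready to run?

Solution. The competing lists may differ in something besides the state they describe, namely how abundant their genes are. If abundance leaks into the score, a list can win without fitting best.

Abundance corresponds to distractibility, and apparent cell identity to apparent learning. SCANPY subtracts controls drawn from 25 expression bins, but the top bin is so wide that its highest genes far exceed their controls. Mature neutrophils could therefore be called immature. In zebrafish this remains a suspicion, to be checked by seeing whether the immature score also wins in independently identified mature cells.

Change the plan first. Binned controls can give even non-overlapping lists separate offsets, so default to Adjusted Neighborhood Scoring. Pool the six fish, sort genes by mean log-normalized expression, and drop markers in the top 50. For each remaining marker, find the 100 consecutive genes, excluding its own list, whose average best matches its mean. In each cell, subtract their mean expression from the marker's, average over the list, and then take the highest score.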